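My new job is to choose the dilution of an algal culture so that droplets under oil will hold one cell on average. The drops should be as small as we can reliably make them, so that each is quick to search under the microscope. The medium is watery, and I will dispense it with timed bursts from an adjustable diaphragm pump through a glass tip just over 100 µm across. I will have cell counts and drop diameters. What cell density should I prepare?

Density is one cell divided by drop volume, so I must settle the volume first. Easing off the pump would require longer bursts and roughly double my smallest repeatable drop. Maximum pressure for 10 ms or less should give about 25 nL, implying 40 cells per microlitre.

My pump may differ, so I will start at maximum, find the shortest stable burst, and repeat at lower pressure with this tip and medium. I will size intact spheres by V = πd³/6, keep maximum if its drop is smaller, and dilute to match the measured volume.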